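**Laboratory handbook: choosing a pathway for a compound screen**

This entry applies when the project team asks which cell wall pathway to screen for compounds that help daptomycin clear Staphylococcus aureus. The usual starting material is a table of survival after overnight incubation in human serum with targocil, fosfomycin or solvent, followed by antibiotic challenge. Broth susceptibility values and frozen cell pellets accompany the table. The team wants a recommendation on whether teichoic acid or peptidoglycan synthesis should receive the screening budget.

These survival figures come from non-dividing cells, so each reflects both a pathway's importance and whether its inhibitor worked in serum.

1. Measure teichoic acid, its D-alanine and peptidoglycan from equal cell numbers, because broth potency does not establish a block.
2. Test sublethal tarocin A1 and tunicamycin separately, because these first-step inhibitors can prevent the teichoic acid rise that targocil leaves. Evidence is limited, so verify your strain.
3. Calculate (inhibitor − broth)/(serum − broth) for each targeted polymer. Rank pathways only using treatments near zero, or a failed drug could eliminate a useful target.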